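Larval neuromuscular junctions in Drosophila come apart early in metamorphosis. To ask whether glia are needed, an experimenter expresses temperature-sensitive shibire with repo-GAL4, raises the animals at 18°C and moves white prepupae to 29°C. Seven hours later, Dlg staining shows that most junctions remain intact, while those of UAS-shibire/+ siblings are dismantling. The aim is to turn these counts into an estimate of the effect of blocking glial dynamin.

Most people would subtract the siblings' arrested fraction, U, from the experimental fraction, E. Consider, though, what produces each number.

Let b be ordinary arrest, u the addition from the UAS stock, d the addition from the driver stock, and s the addition from expressed shibire. If these roughly add, U = b + u and E = b + u + d + s. Therefore E − U = d + s.

The unwanted term can dominate, because repo-GAL4 without shibire can leave half to two-thirds of junctions intact. Only a driver × background cross reveals it, giving D = b + d. Include that cross in the first round, with identical handling.

When u is small, E − D approximates s. In practice, report E − max(D, U), with a confidence interval from resampling whole animals.

Since E cannot exceed 1, the measurable effect cannot exceed 1 − D, whatever the sample size. A high D calls for backcrossing or another driver. Evidence on these baselines is limited, so measure D in your own stock.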